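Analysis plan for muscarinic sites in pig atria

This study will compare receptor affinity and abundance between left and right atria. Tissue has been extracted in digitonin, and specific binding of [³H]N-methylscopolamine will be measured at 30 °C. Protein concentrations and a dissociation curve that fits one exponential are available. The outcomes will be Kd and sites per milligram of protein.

Incubation time will be fixed from an observed plateau before any comparison is made. Five dissociation half-lives may be insufficient, because solubilized M2 receptor can overshoot, apparently through slow redistribution toward lower affinity. In Sf9 extracts under these conditions, binding peaks near 20 minutes and is constant from 9 to 21 hours, making 15 hours appropriate. We will treat that time only as a candidate for atria.

Concentrations below, near, and above Kd will be sampled densely for one hour, then at 3, 6, 9, 15, and 21 hours. Any overshoot will be fitted with B(t) = P + A·exp(−k_slow·t) − (P + A)·exp(−k_fast·t), leaving the plateau P free.

A stable, nonzero endpoint will favor redistribution. Continuing loss will suggest inactivation, which can cost atrial extracts about a fifth of their binding over 30 hours. Ambiguous declines will be tested for recovery by adding saturating radioligand late.

The selected time must lie on the plateau at every concentration, with endpoints matching a separate saturation curve. Capacity will be reported for this radioligand only.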